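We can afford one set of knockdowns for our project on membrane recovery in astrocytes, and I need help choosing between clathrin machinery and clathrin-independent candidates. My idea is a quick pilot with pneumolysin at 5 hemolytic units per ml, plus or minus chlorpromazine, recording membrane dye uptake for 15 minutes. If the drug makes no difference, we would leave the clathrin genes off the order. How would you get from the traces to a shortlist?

That pilot could strike the right genes off your list. At higher pneumolysin doses, chlorpromazine increases cytotoxicity in glia and fails to inhibit endocytosis, even though it inhibits at a low dose. You could spend the whole budget following a misleading negative.

The most important change is to run the pilot at about 1 hemolytic unit per ml, where the drug does reduce uptake. Plan the knockdown experiments at that dose too, since a route identified there cannot be assumed to apply at 5 units.

Split each astrocyte preparation among vehicle, chlorpromazine only, pneumolysin only and the two combined. Record uptake in all four. In matched wells, over the same 15 minutes, divide the number of propidium iodide-positive cells by the total, and compare the combined treatment against each agent by itself. Healthy drug-only wells cannot tell you how the cells fare once pores are present. Alongside these, verify that the drug blocks transferrin uptake.

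Express every trace as R(t) = F(t)/F(0), its fluorescence relative to the start. The toxin response is R(toxin)/R(vehicle), and the response under inhibition is R(combined)/R(drug only). These ratios take out the drug's influence on baseline uptake. They do not correct for injury peculiar to the combination, which is why you need the counts.

Then decide on the order. Extra damage in the combined wells makes the pilot inconclusive, so repeat uptake and permeabilization with less toxin before buying anything. With no extra damage and no inhibition, keep clathrin on the list and try an unrelated clathrin inhibitor. With transferrin blocked, damage unchanged and the toxin response reduced, order the clathrin set.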